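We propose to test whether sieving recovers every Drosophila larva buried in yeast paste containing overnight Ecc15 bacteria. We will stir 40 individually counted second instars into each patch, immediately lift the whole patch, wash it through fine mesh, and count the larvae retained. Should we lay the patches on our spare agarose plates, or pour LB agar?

Cloudy washings might seem a threat to the count, but they drain through the mesh. More interesting is that living cells will sit on a base that feeds them nothing. Cells can survive a shortage while doing very little, so any result that depends on their activity may read low.

That may well happen here. On agarose, Ecc15 in yeast fails to drive larvae away, apparently because it needs fresh nutrients to make its cues. In an avoidance test, you would wrongly call the larvae indifferent.

Your patches, however, are lifted at once, so all 40 larvae reach the sieve whether or not the paste repels them. Use the spare agarose plates, wash each patch as proposed, and report recovery as the number retained divided by 40.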